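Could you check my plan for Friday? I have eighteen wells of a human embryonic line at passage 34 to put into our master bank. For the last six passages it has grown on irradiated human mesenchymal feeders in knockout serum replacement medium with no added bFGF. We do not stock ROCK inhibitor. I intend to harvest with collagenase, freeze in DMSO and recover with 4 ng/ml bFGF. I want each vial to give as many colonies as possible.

Use Accutase and drop the bFGF. The preference for clumps depends on the culture system, and yours favors single cells even without ROCK inhibitor, while added bFGF lowers their recovery.

Rinse with PBS and give each well 1 ml of Accutase at 37°C, starting with about nine minutes. Disperse gently, add 4 ml of medium, strain and spin for five minutes at 200 × g. Freeze one well per vial and recover on fresh mesenchymal feeders.

The evidence is slim, so pilot both harvests before banking, checking colony yield, karyotype and pluripotency markers.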